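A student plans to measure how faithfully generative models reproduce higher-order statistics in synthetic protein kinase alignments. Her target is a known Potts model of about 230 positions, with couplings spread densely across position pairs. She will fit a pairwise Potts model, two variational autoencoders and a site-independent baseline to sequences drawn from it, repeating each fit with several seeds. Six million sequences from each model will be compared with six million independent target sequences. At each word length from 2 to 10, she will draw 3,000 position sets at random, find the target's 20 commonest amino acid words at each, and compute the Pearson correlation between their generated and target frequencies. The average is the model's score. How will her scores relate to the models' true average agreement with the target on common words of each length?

Each step here could do something besides its intended job, starting with the draw of position sets. Three thousand sets cover a tiny fraction of the possibilities at longer lengths, so they could miss a few special groups of positions that a model gets badly wrong. But she wants the average, and rare sets contribute only in proportion to their rarity. Her target also has dense pairwise couplings and no explicit higher-order terms, so its higher-order correlations should be widely distributed. Even with a standard deviation of 0.3 between sets, the standard error of her mean would be only about 0.005.

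Drawing finite alignments adds counting noise, which lowers correlations, while choosing the top 20 words from the target sample slightly inflates their target frequencies. Both matter when counts are so small that noise rivals the real differences between words. With six million sequences, a word at a frequency of one in ten thousand appears about 600 times, with roughly 4% noise. Kinase-like conservation and coupling concentrate probability in the commonest words, which should usually differ by considerably more than that. Sets made up of highly variable positions will be noisier at lengths near ten, but should lower the average only modestly.

The final averaging of Pearson correlations ignores uniform scaling of frequencies and says nothing about rare words. That defines the kind of agreement being measured, and it treats all four models alike.

Her scores should therefore closely track each model's true average correlation with the target on common words, with sampling uncertainty of roughly 0.01 or less and a small downward bias at the longest lengths. Clear differences between models will be real for this target, and she can proceed as planned. Scoring a second independent target sample would show the small gap between the attainable ceiling and one.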